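Seeing no floating layer, I'd have assumed that a spun culture of mouse marrow stromal cells contained no fat cells. According to my reading, they can sink with their precursors, probably because they hold too little lipid to float. Tipping out the pellet throws them away.

Lipid vesicles fused inside droplets in fluorinated oil also suffer an unseen loss. The neutral lipid DOPC is retained less well than its charged companion, possibly escaping into the oil. Both procedures assume that everything wanted will travel to the same place.

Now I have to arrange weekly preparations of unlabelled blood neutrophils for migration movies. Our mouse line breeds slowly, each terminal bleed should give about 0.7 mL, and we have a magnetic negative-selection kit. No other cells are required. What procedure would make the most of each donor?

I too will keep one fraction, with the magnet holding my equivalent of the pellet or oil. Here the troublesome property is attachment. Platelets commonly cling to mouse neutrophils and lower their recovery, probably by taking them into the discard. A meagre harvest would look like meagre blood.

Adding more input, as one can with lipids, costs animals. Better to remove platelets from the donors beforehand, for a tentative two- to threefold gain. I'll seek approval to pilot anti-GPIbα at roughly 2 µg/g intravenously, several hours before bleeding, against isotype controls. Platelets should fall by more than 90%. I'll divide purified by starting neutrophils, and switch if that fraction improves while activation markers and migration stay unchanged.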